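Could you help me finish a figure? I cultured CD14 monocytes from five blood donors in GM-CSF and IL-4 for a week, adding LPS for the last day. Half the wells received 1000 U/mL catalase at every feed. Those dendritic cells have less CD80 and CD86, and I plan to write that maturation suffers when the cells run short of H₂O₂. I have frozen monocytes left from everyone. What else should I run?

Your cells may contain more oxidant. Over days, catalase can lower medium peroxide while raising the intracellular signal by half or more, apparently through increased production. Evidence is limited, so check your own donors.

Repeat the cultures, measuring supernatant H₂O₂ with Amplex UltraRed plus peroxidase and intracellular oxidants with CellROX. Calculate each donor's treated/untreated median fluorescence ratio after subtracting each arm's unstained background. Give both arms vehicle or MitoQ, titrating around 20 nM for lower signal with preserved viability. Restored CD86 implicates increased intracellular oxidants, whereas mimicking or deepening catalase's effect supports your shortage explanation.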